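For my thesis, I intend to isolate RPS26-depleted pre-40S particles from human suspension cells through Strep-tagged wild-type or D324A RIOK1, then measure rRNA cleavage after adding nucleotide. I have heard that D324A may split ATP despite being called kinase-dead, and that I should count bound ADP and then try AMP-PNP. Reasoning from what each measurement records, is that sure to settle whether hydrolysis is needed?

It can give you strong evidence, though short of certainty.

Start with the products. One cleavage makes one ADP, but products that remain on the enzyme can escape ordinary ATPase assays. On matured subunits, D324A holds density fitting ADP and a phospho-aspartate, so it likely does split ATP. What it holds before rRNA cleavage is unknown.

Denaturation frees bound ADP, and an alpha label stays with that ADP. It follows that you should run a single-turnover time course with alpha-labelled ATP and denature each sample. Include wild type, D324A and a binding-deficient control, with and without particles, and track free phosphate too. ADP above the control means you cannot treat D324A as inactive.

AMP-PNP then offers binding without hydrolysis. Compare buffer with 1 mM ATP or AMP-PNP for an hour at 37°C, scoring mature/(mature + precursor). Both nucleotides partly stimulate cleavage in RPS26-depleted human particles carrying either RIOK1 form. If yours agree, conclude that ATP binding to RIOK1 is probably enough to stimulate cleavage, and assay factor release separately.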